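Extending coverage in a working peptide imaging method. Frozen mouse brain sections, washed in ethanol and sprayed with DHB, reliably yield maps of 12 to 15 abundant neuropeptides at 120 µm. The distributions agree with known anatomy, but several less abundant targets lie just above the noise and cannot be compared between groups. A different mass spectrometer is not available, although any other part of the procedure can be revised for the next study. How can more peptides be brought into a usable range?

The best first bet is to heat stabilize the brains before freezing. Even prompt freezing only pauses peptidases, whereas heat inactivates them and can raise many intact peptide signals twofold or more. Ion suppression and poor extraction also limit weak peptides, so follow this order, comparing steps 2 to 4 on adjacent sections.

1. Limit degradation. Within a minute of decapitation, start heating the fresh brain at 95 °C in a conductive stabilizer's structure-preserving mode, then freeze. Slight flattening and small voids are probably tolerable at 120 µm. Not every peptide benefits, so pilot against snap-frozen brains, checking morphology and that targets rise while their fragments fall. Without a stabilizer, freeze within a fixed minute or two. Image sections soon after cutting.
2. Remove more salt and lipid. Test the current wash against 70% then 95% ethanol for 10 to 15 seconds each, with and without a 30 second chloroform rinse. Include an unwashed section, because small, soluble peptides can wash away.
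3. Extract more into the matrix. Try DHB at 25 to 40 mg/mL in 50% acetonitrile with 0.1 to 0.2% TFA, spraying progressively wetter until anatomical borders begin to blur, then backing off.
4. Collect more ions. Sample the whole pixel, add shots until the signal is exhausted, and accept 150 to 200 µm where anatomy permits. Tune transmission or accumulation for the target masses if available.

Judge each change by target signal-to-noise and repeatability across three sections, aiming for a ratio above 10 and a CV below about 20%. Compare groups using regional mean spectra from each animal, which may also rescue existing data.

Targets that remain marginal are best measured in regional punches, extracted, fractionated on C18 and spotted with labelled standards on the same instrument.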